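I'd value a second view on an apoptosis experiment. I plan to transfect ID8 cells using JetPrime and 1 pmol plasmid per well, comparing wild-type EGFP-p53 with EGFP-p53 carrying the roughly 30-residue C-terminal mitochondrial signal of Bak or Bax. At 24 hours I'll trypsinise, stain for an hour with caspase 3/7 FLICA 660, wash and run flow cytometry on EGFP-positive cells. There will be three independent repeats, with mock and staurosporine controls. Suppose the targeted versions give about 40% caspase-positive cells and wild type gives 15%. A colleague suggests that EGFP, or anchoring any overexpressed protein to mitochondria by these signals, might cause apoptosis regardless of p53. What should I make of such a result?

I first ask what these tails can do alone. They are membrane anchors, lacking the BH3 domain and pore-forming core of Bak and Bax. Heavy loading of the outer membrane can stress mitochondria, but it would have to kill an extra quarter of the transfected cells within 24 hours, which seems unlikely. EGFP is present in every construct, so it cannot readily explain the gap. Mitochondrial p53, meanwhile, has an established route to apoptosis through Bak, Bax and Bcl-xL.

Then I think about the assay. Flow staining is most straightforward with suspension cells, where everything is collected. ID8 cells adhere and detach as they die, so I'd pool the medium with the trypsinised cells. Losing floaters would most likely understate the killing, and trypsin damage should be similar across constructs.

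I'd therefore read 40% against 15% as the targeted constructs inducing more apoptosis, most likely through their p53. Mock and staurosporine don't formally test your colleague's suggestion, so I'd add EGFP carrying each tail without p53 and compare at matched EGFP brightness. I expect those controls to sit near EGFP alone, well below 40%.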